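An optical measurement reports changes in its background as faithfully as changes in its subject.

In imaging through a mouse's cleared skull, fluorescence can jump when the animal runs, even with a protein that ignores calcium. Blood absorbs light, and overlying vessels possibly constrict and let more through. The jump looks like neural activity.

In gels of silk and tissue matrix, fluorescence should climb as crosslinks form. However, the crosslinking reagents also dim the matrix, possibly by oxidising it, and the result can fall below zero. In both cases, the event under study also disturbs the background.

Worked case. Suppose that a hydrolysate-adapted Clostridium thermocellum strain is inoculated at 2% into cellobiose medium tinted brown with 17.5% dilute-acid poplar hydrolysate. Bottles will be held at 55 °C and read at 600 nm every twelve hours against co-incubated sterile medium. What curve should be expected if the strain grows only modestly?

The hydrolysate, like the blood, absorbs light on its way to the detector. As with the gel, a loss of background would subtract from the wanted signal. The observed change equals turbidity gained minus colour lost, and the sterile bottle accounts only for changes that need no cells.

Both adapted and wild-type C. thermocellum can lighten poplar hydrolysate. The curve may therefore rise too little, stay level or turn negative, and the amount of fading is too poorly known to say which. To resolve growth, read each culture against water, centrifuge, and promptly read its supernatant at the same path length and dilution. Subtract the second value from the first at every time point, starting at inoculation. Confirm level or borderline results with cell counts before recording "no growth".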